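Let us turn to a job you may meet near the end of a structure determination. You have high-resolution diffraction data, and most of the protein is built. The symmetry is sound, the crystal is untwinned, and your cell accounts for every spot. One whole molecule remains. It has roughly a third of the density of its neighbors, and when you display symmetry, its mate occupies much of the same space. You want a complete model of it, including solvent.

The shared space is what should catch your eye. You are seeing two orientations averaged together, so lowering the contour only shows more of both.

We therefore build in an artificial crystal with the same average. Triple an axis along which orientation one, orientation two and a vacancy can alternate, checking that the symmetry operators still apply. Translate the ordered chains to fill this cell, include the weak molecule once, and make everything fully occupied. For axis a, reindex as (3h, k, l).

Now comes the essential move. Give free-R flags to every reflection, including the unmeasured ones, while keeping the old assignments. REFMAC5 then supplies calculated terms for the gaps, and the two images come apart. As you rebuild, regenerate the translated chains from one corrected copy each round. Finally, return to the real cell, set the molecule and its solvent to 0.33, refine once and deposit.

Remember that two-thirds of those map terms came from your model. Experience is also thin, limited to one-third occupancy near 1.6 Å, so judge your result by geometry and by R-free and difference density in the real cell.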